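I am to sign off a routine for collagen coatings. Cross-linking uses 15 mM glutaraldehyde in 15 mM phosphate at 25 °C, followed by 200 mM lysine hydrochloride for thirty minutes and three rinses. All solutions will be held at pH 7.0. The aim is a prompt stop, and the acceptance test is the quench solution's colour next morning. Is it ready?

Acidification by the hydrochloride is the obvious worry, but the pH is controlled. What bothers me is one heavy dose, judged long afterwards. Heavy doses can undercut themselves, and waiting hides it. Strong ultraviolet light can yield fewer bacterial mutants than weak light, probably through killing that overnight regrowth conceals.

Here the surplus brings chloride, which probably contributes to slowing, and by morning the colour has caught up. I would be approving a possibly sluggish quench.

So it isn't ready. Colour in this mixture comes fastest near 50 mM, with 200 mM trailing even 20 mM. I'll request a series from 20 to 200 mM, including 50 mM with and without 150 mM NaCl to isolate the salt's effect. We'll read 437 nm at five-minute intervals, keep the 24-hour reading for final conversion only, and check the fastest dose with a direct aldehyde assay.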